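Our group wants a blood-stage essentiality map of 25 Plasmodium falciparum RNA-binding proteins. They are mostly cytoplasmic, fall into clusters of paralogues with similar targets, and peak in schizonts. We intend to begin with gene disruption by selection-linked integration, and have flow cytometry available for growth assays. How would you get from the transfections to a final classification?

I'd start by asking which outcome could arise in two ways. Recovering nothing may reflect either biology or a failed procedure, and when few candidates have the biology, procedural failures among the rest can make up most of the signal. People genotyping single nuclei face a comparable excess of apparent mutants, possibly from amplification artefacts, so they decide which cell types are mutant using only independently corroborated molecules.

With so many paralogues, most of your genes are probably dispensable. Around a sixth of those may still give no integrants, though that rate is poorly pinned down. That means about four false claims of essentiality, and further selections won't remove problems built into a construct or locus.

Use three categories. A verified disruption that proliferates is "Dispensable in vitro". A gene without integrants is "Undetermined", however often you tried. A verified knockout from earlier work can resolve it, but a genome-wide prediction cannot. Otherwise, excise the gene conditionally with DiCre, confirm by PCR and by protein loss where detectable, and run your cytometry against mock-treated controls for about four cycles. Only verified inactivation that stops proliferation earns the third category, "Essential".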